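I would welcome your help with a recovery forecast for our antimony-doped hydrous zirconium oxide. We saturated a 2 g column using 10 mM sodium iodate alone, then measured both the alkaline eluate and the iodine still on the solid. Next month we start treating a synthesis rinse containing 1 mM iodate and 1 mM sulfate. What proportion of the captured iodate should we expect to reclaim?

The usual move is to carry your leftover iodine forward as a percentage or an amount per gram, but neither is a constant of the material. Concentrated iodate without competitors leaves a residue that your rinse should mostly avoid. Sulfate competition for those sites is a plausible, unproven reason. Expect well under half the capacity, with nearly everything reclaimable, and verify it this way.

1. Feed the real rinse, at its own pH, to an unused column until effluent iodate steadies at the feed level.
2. Sum the concentration drop times volume over all fractions, retaining negative values, to obtain uptake.
3. Wash briefly, apply 0.1 M NaOH until release dies away, and divide the iodate collected by uptake.
4. Check any gap against iodine on the solid. Assay the liquids for iodide too, since antimony(III) reduces a little iodate.
5. Wash, pass 0.1 M HCl until inlet and outlet pH agree, and repeat several times, keeping the possibly lower first recovery separate.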